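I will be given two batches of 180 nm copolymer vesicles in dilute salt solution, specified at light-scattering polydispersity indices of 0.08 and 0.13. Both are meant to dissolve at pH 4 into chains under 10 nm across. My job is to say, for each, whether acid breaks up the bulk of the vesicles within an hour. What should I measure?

Those indices give me pause, because they come from a signal in which big objects drown out small ones. Probably for that reason, the 0.08 batch might contain unnoticed spheres and be the broader of the two. To rank their uniformity I would need electron microscopy and X-ray scattering.

But I am comparing each batch with itself across a roughly twentyfold change in size. Whether its initial spread is 15% or 30%, dissolution will make the scattering collapse, while intact vesicles will keep scattering strongly.

Dynamic light scattering will do. I will record diameter and count rate before acidification and an hour afterwards, at matched concentration and attenuation, and report whether the vesicle signal has largely gone.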